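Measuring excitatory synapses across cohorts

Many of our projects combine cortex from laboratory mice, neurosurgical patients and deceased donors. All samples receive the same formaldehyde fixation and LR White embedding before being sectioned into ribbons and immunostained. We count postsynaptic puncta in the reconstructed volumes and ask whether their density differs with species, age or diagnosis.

A punctum appears only where an antibody can still bind its epitope after everything the tissue has been through. Identical embedding therefore does not guarantee equal detection. PSD-95 clone K28/43 performs well on mouse and surgical cortex, yet leaves autopsy cortex nearly devoid of true puncta. Related clones still find the protein there. An epitope altered or masked after death could explain this, but that is untested.

1. Whenever deceased donors are included, start with K28/77 and keep K28/74 and K28/37 as alternatives. Each labels all three tissue sources, so one clone can serve the whole project.

2. Choose afresh if processing changes. Osmium, for example, makes K28/43 densely nonspecific and calls for K28/38, K28/74, K28/86 or K28/91.

3. Answer a failure with more siblings, including archived ones. Reduced fixation endangers other antigens, resin removal degrades fine structure, and a good blot is little assurance.

4. Shorten a list of dozens with embedded COS-1 cells. Introduce target and marker into about half the cells, wait three days, then pellet and process them as tissue. Stain 400 nm sections in 96-well plates and advance clones rated at least 2 on a 0 to 4 scale for selective labeling of marked cells. This enriches for useful antibodies but says nothing about postmortem effects.

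5. Make the deciding test on the project's own blocks, as the autopsy evidence is sparse and descriptive. Titrate on 70 nm series from several donors alongside synapsin and an independent PSD-95 antibody. Disregard lipofuscin, and look for puncta lasting two or more sections, next to synapsin and away from nuclei and inhibitory synapses.

6. Count the reference-defined synapses each clone detects. Divide by volume for sensitivity and by that clone's total puncta for specificity, and select on both.

7. Require a second clone to show any loss before calling it biological. Even then, autopsy and surgical densities may not be equivalent, and no established factor converts between them.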